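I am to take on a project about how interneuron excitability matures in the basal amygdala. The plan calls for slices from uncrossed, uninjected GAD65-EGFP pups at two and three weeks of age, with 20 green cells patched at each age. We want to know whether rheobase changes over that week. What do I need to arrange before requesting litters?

I must identify each cell independently of EGFP. In basolateral amygdala slices from AAV-injected VIP-IRES-cre::GAD65-EGFP mice, about one patched green cell in four is a principal neuron. The share in uncrossed pups isn't established, and if it shifts with age, a changing mixture could pass for maturation.

My starting point is to record firing patterns and fill every cell with 0.2% biocytin. Since firing is itself maturing, I'll check my calls against morphology wherever a fill survives. Soma size won't settle anything, as CCK basket cells are also large.

I also need spare sections from about three pups per age, co-stained for CaMKII and GABA. Provided that neighboring principal neurons stain well at that age, I'll score about 100 green cells per pup and take p as the fraction with CaMKII and without GABA. My initial target will be at least 20/(1 − p) recordings per age, which would be 25 if p were 0.2.

I'll request the staining animals first, tabulate principal and unidentified cells separately, and compare rheobase only between identified interneurons.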